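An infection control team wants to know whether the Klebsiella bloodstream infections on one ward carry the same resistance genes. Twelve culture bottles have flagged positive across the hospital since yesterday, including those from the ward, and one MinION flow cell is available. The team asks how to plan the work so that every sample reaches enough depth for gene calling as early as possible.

A bottle flags because microbes have multiplied in it, while the patient's white cells have not. Its DNA is therefore usually mostly microbial, with a human share of bases, h, around 0.3–0.4.

Suppose a barcode yields R bases per hour and the organism's genome has G bases. Coverage after t hours is Rt(1−h)/G, so reaching 25× takes:

t = 25G / [R(1−h)]

Perfect host depletion sets h to zero, speeding things up by 1/(1−h), or roughly 1.6-fold. That assumes R holds steady. Depleted extracts can be impure and kill pores, driving R toward zero, so that the target is never reached. Protecting R matters most, and the procedure follows from that.

Put 1–1.5 mL of untreated broth through an inhibitor-removal kit such as BiOstic Bacteremia. When A260/230 falls under 2.2 or A260/280 under 1.8, purify with 1.8× AMPure XP beads. Pool only passing extracts, at 200 ng per barcode, and subtract human reads computationally.

Allow about 15–20 hours for Klebsiella, and confirm susceptibility phenotypically. Depletion's harm is less certain than its small benefit, which you can calculate from h in your early reads.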